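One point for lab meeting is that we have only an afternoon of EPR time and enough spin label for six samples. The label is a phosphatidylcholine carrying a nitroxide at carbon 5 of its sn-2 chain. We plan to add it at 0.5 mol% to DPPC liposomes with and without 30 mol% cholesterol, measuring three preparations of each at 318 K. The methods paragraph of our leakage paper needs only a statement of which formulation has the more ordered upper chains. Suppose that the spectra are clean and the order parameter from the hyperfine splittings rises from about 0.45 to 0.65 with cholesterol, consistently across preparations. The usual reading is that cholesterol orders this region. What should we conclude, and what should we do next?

The claim I need is narrow, namely which formulation has the more ordered upper chains. A nitroxide at carbon 5 reports on that region, and a rise from 0.45 to 0.65 is large. I should still see whether anything here could produce it misleadingly.

Temperature comes to mind first. I know DPPC melts at about 314 K, and cholesterol affects gel and fluid bilayers differently. At 318 K, I am only four degrees above that transition, but 0.45 is a reasonable fluid-phase value. An accidentally cold sample would make pure DPPC look more ordered and shrink the difference, so it would not explain this result.

Might the probe be sampling something unrepresentative? It is a phospholipid, so it should stay anchored in the bilayer, and 0.5 mol% is low enough to make spin interactions minor. Clean spectra argue against much clustering. If the cholesterol membranes contained coexisting environments, the label might favour the more disordered one, but that would again understate the increase.

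Hyperfine splittings also respond to polarity and the rate of motion. Cholesterol can alter both, so the absolute order parameter is somewhat approximate. Yet polarity changes at this depth should be far too small to account for 0.20, and the usual calculation corrects for them. Slower motion could contribute, but I have no reason to think it explains the whole shift when the direction matches cholesterol's well-established ordering of fluid saturated chains. Separating those contributions would refine a number that the paper does not depend on.

Three consistent preparations of each formulation deal adequately with preparation variability, and they use exactly the label available. Another labelling position or a temperature series would answer a different question.

I am confident in the usual reading, so I will tell lab meeting that we should run the six samples as planned. Given these results, we will write that DPPC with 30 mol% cholesterol has more ordered upper chains than DPPC alone at 318 K, report both values, and get on with the leakage paper.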